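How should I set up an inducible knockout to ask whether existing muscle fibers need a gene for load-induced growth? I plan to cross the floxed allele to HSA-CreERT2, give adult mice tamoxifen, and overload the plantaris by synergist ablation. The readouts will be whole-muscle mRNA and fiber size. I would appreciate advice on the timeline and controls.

The usual approach is to keep giving tamoxifen throughout overload, but satellite cells are fusing then, and you could credit fibers with their work. In this model, mRNA from floxed myomaker, whose expression depends on the satellite lineage, falls with continued dosing and is undiminished when dosing ends before surgery. That probably reflects deletion in satellite-derived nuclei, although total dose also differs.

Start with five daily intraperitoneal doses of 0.075 mg/g, consider a two-week washout, and give none after surgery.

Results differ between labs, so compare this with continued dosing in your line, matching total tamoxifen and including a vehicle group. Measure target mRNA in overloaded muscle. Run PCR for the deleted allele on unoperated fibers and on unfused myogenic cells, including differentiating ones, sorted 3–7 days after surgery. If unfused cells recombine only with continued dosing, those doses have cost you fiber specificity.

Also measure how much expression incoming nuclei restore. Accept normal growth as a real negative only when fiber deletion is strong and re-expression is small.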